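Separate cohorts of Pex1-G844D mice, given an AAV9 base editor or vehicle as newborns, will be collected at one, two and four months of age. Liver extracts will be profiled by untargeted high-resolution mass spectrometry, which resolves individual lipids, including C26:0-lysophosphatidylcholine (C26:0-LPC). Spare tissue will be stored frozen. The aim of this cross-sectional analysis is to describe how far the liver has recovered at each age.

Most analysts would begin by extracting the C26:0-LPC peak and treating it as representative of all lipids carrying C26:0. The resulting curve would suggest that treatment does nothing. In this model, that species remains at untreated levels in liver and plasma through about four months, by which time total liver C26:0, fat staining and gene expression are close to wild type. Better mass resolution will not alter this, because the lipid really is still elevated.

The analysis will proceed as follows.

1. Every collection age will have its own vehicle-treated mutants and wild types, all fed one diet.

2. Total C26:0 will be quantified in a separate, hydrolyzed liver aliquot with an internal standard, capturing free and esterified forms together. This is the primary lipid endpoint. Adding up untargeted peak areas cannot replace it, because lipid classes differ in extraction and ionization. Nor can the plasma total, which decreases only modestly.

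3. The same livers will supply phytanic acid concentrations, corrected allele fractions and blinded fat-staining scores.

4. For each lipid and age, the remaining excess will be calculated from group means as (treated − wild type) / (vehicle − wild type), with a confidence interval. One means no response and zero means normalization. At four months, we expect a value near zero for total C26:0 and near one for C26:0-LPC.

5. C26:0-LPC will have its own plot and will not enter any combined recovery score. A gap between the curves will document that they respond differently, leaving the mechanism open.

6. Any age at which no readout improves will be considered uninformative about the marker, prompting a review of delivery, editing and time since injection.

We will describe the liver as recovered at each age where editing is accompanied by near-normal histology, total C26:0 and phytanic acid.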